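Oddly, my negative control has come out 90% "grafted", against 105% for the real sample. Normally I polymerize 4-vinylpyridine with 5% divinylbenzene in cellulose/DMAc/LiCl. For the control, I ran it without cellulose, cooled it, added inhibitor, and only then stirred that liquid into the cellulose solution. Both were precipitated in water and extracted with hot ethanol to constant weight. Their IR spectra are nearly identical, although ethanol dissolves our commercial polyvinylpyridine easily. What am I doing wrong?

Your control worked, and shows that extraction alone can't measure grafting. Divinylbenzene most likely made crosslinked polyvinylpyridine microgels, which pour like a solution but become trapped in precipitated cellulose. Ethanol dissolves your linear commercial polymer but only swells these, and IR looks the same whether they're attached or not. Don't report the 15-point difference as grafting, since trapping may differ between samples.

Try removing them before adding water. Dilute both mixtures fivefold with DMAc/LiCl, centrifuge at about 1,450 × g for 10 minutes, filter the supernatants through a 10 to 16 µm frit, then precipitate and extract. Your particles may be too fine for this, so confirm that the control falls near zero. The pellet should also lack cellulose's 897 cm⁻¹ band.

If nothing settles, precipitate a cellulose-free polymerization and extract it alike. A residue, or particles in the extract by light scattering, supports microgels.

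If separation fails, report the gain as retained polymer, or repeat both runs without divinylbenzene, although that changes the reaction. If that control stays high, redissolve it and reprecipitate into ethanol to free trapped chains, and check for leftover LiCl.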